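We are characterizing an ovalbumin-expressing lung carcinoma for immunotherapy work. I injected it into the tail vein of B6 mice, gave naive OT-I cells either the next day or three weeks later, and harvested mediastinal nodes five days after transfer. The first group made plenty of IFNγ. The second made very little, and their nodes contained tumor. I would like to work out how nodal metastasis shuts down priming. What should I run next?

First test whether metastasis matters. In lung melanoma models, small established nodules activate naive CD8 cells in tumor-free nodes yet generate few IFNγ producers. The strong next-day response is probably an artifact of dying injected cells, so your comparison confounds invasion with time since injection.

1. Most importantly, add a transfer around day 7, before invasion. Keep day 1 as a positive control, and include unchallenged mice and, if available, a stable, noninvasive line.
2. Test nodes on transfer and harvest days by qPCR for a tumor transcript, normalized to a housekeeping gene. Set the cutoff with unchallenged nodes and confirm by outgrowth.
3. Stain CD69 at 24 hours. In parallel mice, measure dye dilution and IFNγ five days after transfer, following five hours with peptide.
4. Check IL-4, IL-5, IL-9, IL-10 and IL-17 for alternative fates.

If cells in clean nodes raise CD69 and divide but make little cytokine, differentiation is incomplete without metastasis. Findings vary between labs and antigens, so let that middle group decide for your carcinoma.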